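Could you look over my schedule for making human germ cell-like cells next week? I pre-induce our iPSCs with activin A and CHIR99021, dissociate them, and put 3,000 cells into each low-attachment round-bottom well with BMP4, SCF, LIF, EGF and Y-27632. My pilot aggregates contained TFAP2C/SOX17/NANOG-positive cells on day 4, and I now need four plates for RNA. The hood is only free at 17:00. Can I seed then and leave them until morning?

Put the complete cytokine mixture in at seeding, exactly as in your pilot, and leave the plates overnight. Added BMP4 drives specification in your aggregates, so they have their signal from the start.

An overnight wait does cause trouble in adherent cultures that rely on a Geltrex overlay without added BMP4. Those need matrix about 2 hours after seeding, with ROCK inhibitor still present, because waiting 24 hours gives cysts without germ cell-like cells. You are supplying cytokines to pre-induced cells in suspension, so that timing requirement does not apply. You need neither an overlay nor an evening medium change.

Start pre-induction so that it lasts its usual time and ends at 17:00. Make one batch of medium for all four plates, keep your pilot concentrations, and resuspend often while dispensing 3,000 cells per well. Check in the morning that aggregates have formed, then follow your established schedule. On day 4, stain a few from each plate for your three markers and harvest the rest for RNA.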